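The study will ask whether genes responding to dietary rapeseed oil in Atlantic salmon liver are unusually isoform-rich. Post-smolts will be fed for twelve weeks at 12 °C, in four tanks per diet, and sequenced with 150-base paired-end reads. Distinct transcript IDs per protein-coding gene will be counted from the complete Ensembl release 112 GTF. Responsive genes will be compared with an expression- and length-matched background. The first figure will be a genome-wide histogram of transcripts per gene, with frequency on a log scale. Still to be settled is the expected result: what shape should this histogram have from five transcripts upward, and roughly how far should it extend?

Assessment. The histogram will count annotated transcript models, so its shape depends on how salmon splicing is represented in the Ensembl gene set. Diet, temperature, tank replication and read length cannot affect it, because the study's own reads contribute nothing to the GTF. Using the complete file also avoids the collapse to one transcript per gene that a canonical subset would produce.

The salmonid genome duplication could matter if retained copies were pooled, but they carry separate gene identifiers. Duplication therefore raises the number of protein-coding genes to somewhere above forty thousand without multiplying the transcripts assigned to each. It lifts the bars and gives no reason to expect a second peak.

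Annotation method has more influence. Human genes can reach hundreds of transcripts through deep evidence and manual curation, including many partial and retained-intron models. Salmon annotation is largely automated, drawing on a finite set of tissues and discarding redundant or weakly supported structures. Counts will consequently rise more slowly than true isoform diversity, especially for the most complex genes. An automated pipeline might also keep only a fixed number of models per gene, so a gradual tail cannot be assumed. Reasoning goes no further than that. Limited experimental evidence indicates that counts in the release 112 salmon annotation end at ten, apparently for technical reasons, although the cause is unconfirmed.

The histogram should therefore decline from five and stop abruptly at ten, possibly with a pile-up there. A full table of counts, made before plotting, will check this. Genes at such a ceiling risk being undercounted, so they should be labelled "ten or more" and reported as a separate fraction of both the responsive and background sets, with means describing only the genes below it.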